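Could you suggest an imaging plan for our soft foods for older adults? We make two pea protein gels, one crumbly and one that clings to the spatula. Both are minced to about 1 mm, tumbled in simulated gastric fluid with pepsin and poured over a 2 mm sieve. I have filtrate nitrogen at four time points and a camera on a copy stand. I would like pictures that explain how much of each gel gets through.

Photograph the digesta undisturbed, in their own fluid, before you dilute anything. Your clinging gel may form clumps that survive tumbling, and the sieve catches each clump whole. Sticky pH 3 whey mince can be held back this way while equally fine pH 5 mince passes. Pictures of separated or undigested fragments would therefore promise too much passage.

Prepare separate imaging and sieving tubes for each time point. Pour the imaging tube gently into a wide dish and photograph it at once, without staining or rinsing. Tilt the dish to see which pieces travel together. With watershed splitting off, measure each clump as one object, using d = 2√(area/π), and report the share of total area in objects above 2 mm.

Then dilute, disperse and photograph the same material. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one, beyond replicate scatter, suggests clumping. Your crumbly gel shows how much accidental overlap contributes.

This paired imaging is unvalidated, so pilot it against your nitrogen values.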